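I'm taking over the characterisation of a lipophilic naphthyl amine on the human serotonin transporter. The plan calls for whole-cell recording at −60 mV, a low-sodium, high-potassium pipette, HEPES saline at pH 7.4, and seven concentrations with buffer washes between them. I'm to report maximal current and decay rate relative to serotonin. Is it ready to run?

Both measurements assume that the perfusion controls where the compound is. But a greasy weak base passes through membranes in its uncharged form, so the cell fills during each application and becomes a source during each wash.

Here, internal amine would inhibit the transporter, lowering the maximum and perhaps bending the curve into a bell. Escaping amine would then restart the current. I could end up describing a weak, slowly released substrate that is neither, and this pipette solution won't protect me. Findings elsewhere are mixed, so I need to see whether it happens with ours.

I'll revise the plan before the first cell. The bath becomes pH 5.5, with 10 mM MES, and I'll confirm that serotonin's Km moves only modestly, from about 0.7 to 1.1 µM. That should largely repair the amplitudes, but back-diffusion can still drag out the decay. For rates, I'll apply five to ten times Km for 5 seconds and jump within 100 ms into either buffer or 100 µM cocaine, both at pH 5.5, treating serotonin alike. If cocaine removes the entire difference between the substrates, I'll report the slow washout as rebinding.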